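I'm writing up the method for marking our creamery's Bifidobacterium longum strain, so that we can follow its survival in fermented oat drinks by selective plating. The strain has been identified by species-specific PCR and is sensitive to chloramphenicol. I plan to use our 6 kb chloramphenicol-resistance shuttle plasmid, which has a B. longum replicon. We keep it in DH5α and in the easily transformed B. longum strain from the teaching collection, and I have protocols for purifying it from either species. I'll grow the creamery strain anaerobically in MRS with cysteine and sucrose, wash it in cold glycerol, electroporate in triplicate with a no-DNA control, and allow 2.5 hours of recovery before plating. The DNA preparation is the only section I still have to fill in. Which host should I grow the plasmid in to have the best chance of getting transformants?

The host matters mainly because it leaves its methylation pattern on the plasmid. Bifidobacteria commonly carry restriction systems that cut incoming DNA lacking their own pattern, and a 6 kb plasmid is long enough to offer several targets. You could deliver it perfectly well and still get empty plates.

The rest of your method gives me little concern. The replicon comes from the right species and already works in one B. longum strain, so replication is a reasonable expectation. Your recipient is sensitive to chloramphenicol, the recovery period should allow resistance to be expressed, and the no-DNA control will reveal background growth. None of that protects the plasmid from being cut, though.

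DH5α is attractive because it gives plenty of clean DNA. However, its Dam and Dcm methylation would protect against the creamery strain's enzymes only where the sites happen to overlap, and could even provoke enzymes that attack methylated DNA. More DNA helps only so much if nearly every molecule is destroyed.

Would the teaching strain escape that problem? Only if it methylates the sequences that the creamery strain protects, and these systems vary widely within a species. Your PCR says nothing about such a match. Mismatched marks would leave the restriction sites exposed and could add targets for enzymes that cut methylated DNA. I therefore cannot count on even partial protection, and that plasmid might do worse than one carrying no marks at all.

You are not limited to the two hosts that hold it now. Move the plasmid from DH5α into a dam⁻ dcm⁻ E. coli strain, such as JM110, and write that in as the production host. Its DNA will still be vulnerable to ordinary restriction, but it avoids the extra risk from foreign methylation and is easy to prepare in quantity. Check the preparation by digest, since these strains are less reliable for maintaining plasmids, and elute it concentrated in water so that you can use about a microgram per pulse without arcing.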